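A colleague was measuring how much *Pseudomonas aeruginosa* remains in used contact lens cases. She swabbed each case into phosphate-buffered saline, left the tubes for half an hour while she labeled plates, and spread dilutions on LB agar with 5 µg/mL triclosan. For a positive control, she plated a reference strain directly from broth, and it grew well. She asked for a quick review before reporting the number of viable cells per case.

Her counts may be too low. Half an hour in that buffer can leave *P. aeruginosa* alive but unable to form colonies on LB-triclosan, and her control skipped the exposure. The loss depends on strain and apparently on plating density, so she cannot simply scale up. She should resample onto Vogel–Bonner minimal agar without triclosan, or use cool LB broth throughout and plate promptly. Evidence is limited, so she should put pure isolates through her actual handling and confirm that selective counts roughly equal plain LB counts.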